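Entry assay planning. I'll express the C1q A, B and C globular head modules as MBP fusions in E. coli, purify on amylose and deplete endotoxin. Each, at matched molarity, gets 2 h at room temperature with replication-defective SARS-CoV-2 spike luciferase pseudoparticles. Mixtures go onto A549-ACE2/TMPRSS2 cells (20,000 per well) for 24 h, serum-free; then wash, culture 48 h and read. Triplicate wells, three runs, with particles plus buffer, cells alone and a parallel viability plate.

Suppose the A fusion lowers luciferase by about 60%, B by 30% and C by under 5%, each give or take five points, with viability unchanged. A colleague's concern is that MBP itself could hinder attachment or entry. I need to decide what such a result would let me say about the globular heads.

I can see why MBP draws attention, since it makes up most of each fusion's mass. But to explain the result, it would need to inhibit by 30 to 60% at this concentration. The C fusion brings the same tag at the same molarity, through the same purification, and inhibits by under 5%. That limits a shared effect of MBP or the preparation to roughly 10% at most. C would have to enhance entry by just enough to conceal a larger effect, which I find unlikely. An MBP-only well would be tidy, but the inference doesn't depend on it.

I also wonder whether the modules fold equally well. Differences in active fraction could affect their ranking, so I wouldn't take C's inactivity here to mean that the native C chain cannot contribute.

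I would conclude that the A and B modules, as MBP fusions, reduce spike pseudoparticle transduction, A more strongly at this dose, while C has little or no effect. Neither MBP nor cell death plausibly explains that pattern. It is consistent with entry inhibition, although luciferase alone doesn't identify the affected step, establish spike specificity or show how intact C1q behaves.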